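Nuclear import assays measure how well a protein travels into the nuclei of cells whose outer membranes have been opened. The protein can lodge on cytoplasmic debris and resist rinsing, which lowers the apparent nuclear enrichment. Including a very little detergent keeps much of it from lodging.

Receptor pull-downs measure how much growth factor a bead-mounted receptor catches. For unexplained reasons, FGF1 can bind the beads too, lending inactive receptors a signal. Running the growth factor with bare beads exposes the error. In each assay, an overlooked solid competes for the molecule of interest.

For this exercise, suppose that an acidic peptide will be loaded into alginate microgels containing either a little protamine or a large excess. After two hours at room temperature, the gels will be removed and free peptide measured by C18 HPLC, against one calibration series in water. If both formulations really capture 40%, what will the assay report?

To solve this, look for a solid that is trusted to give back everything it receives. Its many weak binding sites may retain material, to a degree that depends on the accompanying solution. The HPLC flow path is the counterpart of the debris and beads, although here we count what escapes it.

If standards and low-protamine samples lose similar fractions, their errors roughly cancel, giving about 40%. Samples rich in protamine could deliver more peptide to the detector, giving less than 40% loading. We might wrongly decide that excess protamine hinders capture.

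For microgels this is a suspicion, drawn from protamine nanoparticle assays. There, acidic peptide can remain in the system, probably adsorbed, and elute with the next injection, especially when protamine is scarce. Stronger gradients may fail, but added protamine helps.

Remove the gels, then combine 190 µL of each sample or standard with 10 µL of 1.5 mg/mL protamine, adding 75 µg/mL. Check clarity, since stray alginate could precipitate it. Inject the top standard spiked and unspiked, each followed by a protamine-only blank. The blank after the spiked standard should contain negligible peptide.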